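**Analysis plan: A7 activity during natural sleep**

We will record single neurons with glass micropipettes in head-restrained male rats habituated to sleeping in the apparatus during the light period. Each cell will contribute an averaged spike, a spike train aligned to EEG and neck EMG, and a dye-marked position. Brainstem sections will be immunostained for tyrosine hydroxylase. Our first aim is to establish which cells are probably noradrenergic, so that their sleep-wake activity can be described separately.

Cells should be classified by D3/D2, with values above about 1.7 marking candidates. D2 runs from spike onset to the zero crossing after the main peak, and D3 runs from the same onset to the trough that follows. Both will be read from upright averages filtered identically at 0.3–3 kHz.

Total duration will not be a criterion, because it overlaps between cell types. Ordinary spikes lengthen in all phases together and keep a ratio near 1.5, whereas noradrenergic-type spikes combine a normal first phase with a delayed trough. Nor will we require a notch, since that could exclude most of the relevant A7 cells.

Because support for the threshold is slim, an analyst blind to sleep-wake firing will check that ordinary cells form a line on a plot of D3 against D2, then shift the threshold to the gap in the ratio histogram. A continuous distribution will be reported undivided.

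Candidates located among tyrosine hydroxylase-positive neurons will be designated putative noradrenergic, and all remaining cells will form the other group. We will repeat the analysis with near-threshold assignments reversed.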